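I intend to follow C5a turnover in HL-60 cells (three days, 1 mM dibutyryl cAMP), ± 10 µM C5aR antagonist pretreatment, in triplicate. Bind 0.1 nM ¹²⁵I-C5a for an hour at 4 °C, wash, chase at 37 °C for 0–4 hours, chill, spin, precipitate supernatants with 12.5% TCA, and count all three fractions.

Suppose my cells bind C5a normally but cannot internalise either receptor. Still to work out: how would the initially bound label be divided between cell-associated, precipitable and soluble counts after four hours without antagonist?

Without uptake, no label reaches lysosomes, so I first ask whether it stays bound. C5a binds tightly but reversibly, and four hours at 37 °C should allow extensive dissociation. Released intact C5a will precipitate in TCA.

Without antagonist, though, it can rebind. If I assume roughly 100,000 receptors per cell and a dissociation constant near 1 nM, a million cells per millilitre supply about 0.17 nM sites and retain around 15% at equilibrium. Ten times that density would retain around 60%, so cell density could reverse the ranking.

Could soluble counts appear anyway? Differentiated HL-60 cells have surface and granule proteases, and C5a can trigger secretion. However, loading at 0.1 nM is a weak stimulus for degranulation, released enzymes are diluted, and nicking this compact, disulfide-bonded protein need not make its label acid-soluble. I therefore expect extracellular digestion to contribute a minority, alongside any free iodide, although its size needs measuring.

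For a dilute, healthy suspension, my rough prediction is 60–75% precipitable in the supernatant, 15–30% cell-associated on the surface, and 5–15% soluble. Falling pellet counts would mainly reflect dissociation. I would check rebinding by adding excess unlabelled C5a during the chase, and estimate the soluble background by incubating tracer in fresh and cell-conditioned medium, before attributing any soluble counts to internalisation.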